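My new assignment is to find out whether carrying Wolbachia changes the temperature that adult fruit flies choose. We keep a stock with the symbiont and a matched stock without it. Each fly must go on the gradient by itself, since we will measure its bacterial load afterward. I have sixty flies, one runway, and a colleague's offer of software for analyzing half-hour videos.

Single flies settle within roughly three minutes, so lengthy videos should add little. They would also stretch testing across the day, while preference drifts warmer. I will leave each fly undisturbed for three minutes, take one temperature reading where it sits, and alternate stocks within a fixed two-hour afternoon window. With a minute of handling, that fits thirty flies daily. Because this timing rests on sparse evidence, I will first compare 3, 10 and 20 minutes in both stocks, lengthening the wait only if drift rivals the difference I am seeking.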